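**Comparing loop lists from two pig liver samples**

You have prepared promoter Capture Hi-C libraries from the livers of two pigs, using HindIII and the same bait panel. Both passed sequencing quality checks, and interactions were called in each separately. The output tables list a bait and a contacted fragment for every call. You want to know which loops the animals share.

Ligation products are sampled so sparsely that good replicates often place one loop several fragments apart. Exact overlap therefore understates sharing. It runs from under 10% with ChiCMaxima to about half with GOTHiC, whose loops are not necessarily better.

Measure each call's distance to the other pig's nearest call for that bait. Choose a tolerance from those distances, typically 20 kb, and keep calls matched within it. Report both overlaps with their denominator. This tolerance cannot pinpoint enhancers. Results vary between labs, so check matches by overlaying normalized, smoothed bait profiles.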